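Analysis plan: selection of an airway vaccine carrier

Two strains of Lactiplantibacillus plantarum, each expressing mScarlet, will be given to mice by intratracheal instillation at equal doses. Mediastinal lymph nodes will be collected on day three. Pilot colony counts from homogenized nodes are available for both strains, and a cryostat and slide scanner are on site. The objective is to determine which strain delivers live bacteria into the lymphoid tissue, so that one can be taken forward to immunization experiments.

The obvious analysis would compare colonies per node and advance the strain with more. We will not select on that basis alone. Bacteria caught on the capsule or in adjoining lymphatic vessels can produce hundreds to a thousand colonies with almost no entry, and careful dissection is unlikely to eliminate them. The size of this contribution is poorly established across species, so location will be measured for each strain.

Allocation. Mice in each group will be randomized to culture or microscopy. Culture will establish viability. Nodes for microscopy will be removed with their capsule and neighboring tissue intact.

Processing. Fixation in 4% paraformaldehyde and cryoprotection in 30% sucrose will each last 24 hours at 4°C. Embedded, frozen nodes will be cut into 10 µm longitudinal sections at multiple depths and stained with anti-B220, anti-CD3 and DAPI, avoiding the mScarlet channel.

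Sampling. Taking N from the pilot counts, we will choose the imaged fraction f so that the expected number of sightings, N × f, reaches several dozen where possible. The probability of no sightings is exp(−N × f) under random scattering and greater with clustering. Sparsely populated nodes will be sectioned completely.

Primary outcome. Entire sections, including margins, will be tiled at about 40×. A reader blinded to strain will classify every intact bacterium as lying in surrounding tissue, the capsule or subcapsular sinus, a B-cell zone, or a T-cell zone. We will report all four counts per mouse, together with the lymphoid fraction, defined as (B-zone count + T-zone count) ÷ total count.

Controls. Mice given the nonfluorescent parent strains will define background signal. Reporter retention will be scored in colonies recovered without selection.

Decision rule. A strain qualifies if cultures are positive and intact bacteria are found in the B-cell or T-cell zones. A strain confined to the periphery will be recorded as draining without demonstrated entry, whatever its colony count. Conclusions will apply to day three only, and no individual fluorescent cell will be presumed alive.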